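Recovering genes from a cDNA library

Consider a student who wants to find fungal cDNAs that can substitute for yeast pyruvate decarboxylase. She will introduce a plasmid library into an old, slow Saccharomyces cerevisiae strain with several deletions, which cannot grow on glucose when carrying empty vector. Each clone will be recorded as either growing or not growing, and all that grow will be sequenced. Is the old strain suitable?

The strain is suitable. Inherited deletion hosts cause trouble when growth rates are used to rank enzymes, because a low ceiling on growth can make weak and strong decarboxylases look equal. This student, however, is scoring only whether growth returns, and even slow rescue stands out against an empty vector that gives none. She has no reason to rebuild the strain. She should plate the library on glucose beside the vector control, allow time for slow colonies, confirm rescue by retransforming the recovered plasmids, and sequence the inserts.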